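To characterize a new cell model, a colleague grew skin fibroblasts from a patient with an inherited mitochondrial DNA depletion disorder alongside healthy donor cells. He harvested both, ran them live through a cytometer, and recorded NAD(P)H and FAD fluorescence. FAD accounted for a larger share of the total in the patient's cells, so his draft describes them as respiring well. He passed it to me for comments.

A high FAD/(NAD(P)H+FAD) can accompany either vigorous or failing respiration. Although acute blockade lowers it, activated mouse B cells with persistent mitochondrial DNA replication defects can show higher values because NAD(P)H remains near resting levels. Results elsewhere are mixed, and fibroblasts could shift either way.

He should equilibrate quiescent and growing cells from both donors for 45–60 minutes with and without glucose, then follow NAD(P)H after roughly 10 µM oligomycin. Little increase, when healthy cells brighten, would suggest impairment. He should check oxygen consumption before keeping that sentence.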